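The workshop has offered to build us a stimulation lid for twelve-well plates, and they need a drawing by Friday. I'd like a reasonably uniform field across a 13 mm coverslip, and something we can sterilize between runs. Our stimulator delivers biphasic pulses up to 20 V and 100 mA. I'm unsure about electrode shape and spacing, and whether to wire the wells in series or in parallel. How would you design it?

I'd use two flat, parallel electrodes per well, 15 mm apart at their inner faces. A well is about 22 mm across, so plates 13 to 14 mm wide will just fit if they are thin. Platinum foil about 0.2 mm thick on a rigid support is ideal. Have them reach to within 0.5 mm of the floor and extend above the liquid. Graphite is cheaper and handles charge well, but needs narrower or shaped plates and absorbs drugs. Avoid stainless steel, which corrodes, and single vertical wires, which give an uneven field.

Your stimulator settles the wiring. With 1 mL of medium, about 2.6 mm deep, expect very roughly 200 ohms per well. A field of 10 V/cm then needs 15 V plus the electrode losses, and around 75 mA. Two wells in series would exceed your voltage, and two in parallel would exceed your current. I'd therefore wire each pair separately to a connector and stimulate wells in turn, using a relay board to interleave pulses if needed. Parallel groups become practical only at lower fields or with a stronger stimulator.

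Make the lid from polysulfone or PEEK, which tolerate repeated autoclaving, with a skirt that locates on your brand of plate and leaves a gap for gas exchange. Use PTFE-insulated leads, keep all joints above the lid and make the cable detachable. Add a viewing hole over each well, covered with glass, and give the workshop an actual plate, since the wells taper.

Ask for a single-well prototype first. Start with 1 ms per phase, measure current across a 10 ohm series resistor, and find the response threshold by calcium imaging or contraction at the center and edges of the coverslip. Keep the volume constant and the coverslip centered. If 20 V isn't enough, lengthen the pulse before redesigning. Rinse in distilled water after each run, before salts dry on.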